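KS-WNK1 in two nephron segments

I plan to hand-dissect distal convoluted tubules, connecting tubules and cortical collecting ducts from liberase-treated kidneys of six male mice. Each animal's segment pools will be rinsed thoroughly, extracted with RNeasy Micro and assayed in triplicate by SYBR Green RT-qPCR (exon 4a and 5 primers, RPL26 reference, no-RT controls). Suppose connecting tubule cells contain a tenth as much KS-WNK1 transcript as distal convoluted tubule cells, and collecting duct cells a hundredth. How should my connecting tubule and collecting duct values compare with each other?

I'll set distal convoluted tubule at 100 units per cell, making connecting tubule 10 and collecting duct 1, and assume RPL26 is broadly similar among them.

My first concern is carryover. Connecting tubule adjoins the distal convoluted tubule, so an imperfect cut is plausible, and 5% contamination would raise its value to about 14.5. That would widen the difference. Collecting duct is more sensitive, since 1% distal contamination would double its value, but it doesn't adjoin that segment and rinsing should remove loose fragments. Erasing the difference would take about 9% distal cells in the collecting duct pool, which seems unlikely with careful dissection. Including 5% connecting tubule would only raise it to about 1.5. NCC measurements would reveal meaningful distal carryover.

I also wonder whether template runs out. As a rough estimate, ten millimetres of tubule holds a few thousand cells. If distal cells carry around 50 copies each, the collecting duct pool contains a couple of thousand. Allowing for losses and splitting between wells leaves tens of copies per reaction. That means cycles in the low to mid thirties and some scatter, but too little to hide a tenfold difference. I would check melt curves there for primer dimers.

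I therefore expect connecting tubule to read about ten times higher than collecting duct, or about 3.3 cycles earlier after RPL26 normalisation. Relative to distal convoluted tubule, the values should be near 0.1 and 0.01, with the collecting duct figure less precise.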